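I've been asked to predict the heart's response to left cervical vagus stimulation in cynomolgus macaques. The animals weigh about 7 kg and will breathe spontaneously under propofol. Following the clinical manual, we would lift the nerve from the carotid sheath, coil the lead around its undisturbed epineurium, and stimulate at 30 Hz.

The manual takes one visible cord to be one nerve, on the strength of another species' anatomy. When that assumption fails, current reaches an extra pathway, and the recording shows the sum of both.

Here the extra pathway would be sympathetic. I'd predict slight slowing from the vagus, but a mixed bundle could give acceleration, which we'd wrongly call vagal. In cynomolgus monkeys that is only my suspicion, and dissection will have to show whether the nerves join.

In their rhesus relatives, the sympathetic trunk does run against the vagus or merge with it, so an intact epineurium can hold both. I'll trace the trunk under magnification and separate it, opening any shared covering while sparing the fascicles. Then I'll test with 30-second trains, rising from 0.2 mA. The rhesus pattern, my provisional guide, is slower breathing with little cardiac change. Tachycardia will mean inspecting, reseating and retesting.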